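Substances that dissolve poorly or stick to themselves can show less of an effect when more is present.

Cell biologists meet this with plant extracts diluted from ethanol into culture medium. A modest dose can make intestinal cells leak while a large one seems harmless, possibly because the damaging ingredients come out of solution. The top dose therefore cannot vouch for the others.

Microbiologists meet it with flavonols, plant compounds that can halt bacterial growth within a narrow range yet allow it at higher doses, perhaps through clumping. In both fields, the strongest sample can conceal the very property being sought.

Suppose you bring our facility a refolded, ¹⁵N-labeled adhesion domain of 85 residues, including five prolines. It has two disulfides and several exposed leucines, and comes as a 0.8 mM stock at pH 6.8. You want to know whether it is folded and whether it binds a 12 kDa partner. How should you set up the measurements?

Your stock is also a concentrated, potentially sticky material, and crowding could suppress its response. The response here is the spread of HSQC peaks. Whatever happens in those culture wells, the NMR mechanism is established: aggregates tumble slowly, erasing core signals and sparing flexible ones. Running the stock alone could send you back to refold a protein that is already folded.

If peaks crowd between 7.8 and 8.5 ppm, count them against the expected 79. Record again at about 20 μM with many more scans. Unlike the culture tests, this may need an additive as well as dilution, so add CHAPS stepwise to about 10 mM, holding pH and temperature steady. Choose the mildest condition that approaches the full count. Because detergent may interfere with binding, also bring ¹⁵N-labeled partner, unlabeled domain and a nonbinding control. We will add each domain in slight excess, without CHAPS, and look for shifted or weakened partner peaks.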